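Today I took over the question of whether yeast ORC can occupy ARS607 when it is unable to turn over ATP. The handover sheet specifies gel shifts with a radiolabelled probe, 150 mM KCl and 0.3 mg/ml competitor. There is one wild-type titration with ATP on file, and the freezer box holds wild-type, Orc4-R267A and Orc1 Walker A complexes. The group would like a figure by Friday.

The figure should rest on wild-type ORC with ATPγS beside wild-type ORC with ATP. The analogue suppresses hydrolysis and should support about as much binding. I will keep incubations short, or else measure its slow turnover.

R267A is tempting because its low-salt footprints look normal. At my salt and competitor levels, though, I expect it to miss the roughly sevenfold stimulation by ATP and look about as feeble as the Walker A complex. Relying on it would have me announcing a hydrolysis requirement that is not there. That expectation comes from a single origin, so I will check it on ARS607.

I will choose a subsaturating concentration from the titration and test each protein with ATP, ATPγS and nucleotide-free mix pretreated with apyrase. A disrupted-site probe will check specificity. For every lane I will divide the single-ORC signal by that signal plus free probe, then set wild type with ATP to 1. A plus-ATP to minus-ATP ratio near one means stimulation is gone. If R267A fails while wild type with ATPγS binds, I will label that as the mutant's own binding defect.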